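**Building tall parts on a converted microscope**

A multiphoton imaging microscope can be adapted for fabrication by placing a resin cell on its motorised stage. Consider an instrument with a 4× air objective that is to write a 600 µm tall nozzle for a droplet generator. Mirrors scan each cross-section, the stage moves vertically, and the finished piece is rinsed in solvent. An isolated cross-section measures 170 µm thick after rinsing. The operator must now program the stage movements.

Geometry suggests that any increment s below the thickness h will join N sections into a part of height (N − 1)s + h. However, overlap does not guarantee survival in solvent. The usable increment may be only about a fifth of this estimate, and coarser stacks can shrink, warp or disappear. Weak curing outside the voxel core is the presumed cause. Neither higher power nor slower mirrors should be relied on to compensate.

The increment is therefore found empirically. Using exposures that isolated sections survive, write blocks 600 µm tall at increments of 10–100 µm, in 10 µm steps, at several powers and speeds. Retain the production line spacing and substrate treatment. Rinse normally, inspect from the side, and plot the ratio of measured to intended height against increment. Adopt the largest increment that consistently yields intact blocks with a ratio near one, treating excess height as possible overcuring. Then shorten the job by scanning faster, and compare the nozzle before and after rinsing.

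The factor of five is not established across systems, so each combination of optics, resin and developer needs its own blocks.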